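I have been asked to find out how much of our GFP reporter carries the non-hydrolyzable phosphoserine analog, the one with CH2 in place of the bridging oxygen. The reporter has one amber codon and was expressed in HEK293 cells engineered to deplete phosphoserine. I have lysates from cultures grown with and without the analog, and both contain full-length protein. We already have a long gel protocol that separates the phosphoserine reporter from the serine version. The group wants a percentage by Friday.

Full-length protein proves nothing here, so I need a Phos-tag separation. The phosphonate's higher second pKa tempts me to expect weak binding, an intermediate band and an even longer run. But the analog form can run far above both other forms, and a run that resolves those two can make it diffuse. I could undercount it or miss it entirely. I need to run shorter.

First I will make serine, phosphoserine and analog standards of the reporter in E. coli and load them beside both lysates. I will start with an 8% Phos-tag gel at 25 mA for 100–120 minutes, then choose the shortest run that gives a compact, well-separated analog band. If it smears, I will cut the time before changing anything else. Serine and phosphoserine can co-migrate, and a second, longer gel can separate them if anyone asks.

Next I will blot the whole resolving gel, so that nothing high gets trimmed away. The band to score must match the analog standard and appear only when analog was supplied. The incorporated fraction is upper / (upper + lower), using band intensities. I will also titrate the analog, expecting a lower band to persist. Even generous feeding may leave about half the protein without it.

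As a check, I will run the samples on ordinary SDS-PAGE, where the bands should merge. I will request tandem mass spectrometry, searching for analog, phosphoserine, serine and glutamine. Dephosphorylation can give serine, and near-cognate amber readthrough can give glutamine, especially if a mutant release factor weakens termination. If we move to a natively phosphorylated protein, I will add wild-type protein from the same cells.

The evidence for this band order is narrow and the mechanism is unknown, so my standards will decide the actual spacing.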